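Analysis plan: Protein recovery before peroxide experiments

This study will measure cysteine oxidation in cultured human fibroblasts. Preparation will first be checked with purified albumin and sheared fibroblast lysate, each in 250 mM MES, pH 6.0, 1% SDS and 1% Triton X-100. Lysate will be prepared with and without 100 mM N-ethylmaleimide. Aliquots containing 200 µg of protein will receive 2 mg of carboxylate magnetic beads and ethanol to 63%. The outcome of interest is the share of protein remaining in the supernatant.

All aliquots will undergo this SP3 step at pH 6.0. We anticipate under 10% unbound for albumin and similarly efficient capture for both lysates. Forecasts based on albumin's native ethanol tolerance or on bead repulsion would overstate loss, since denatured protein readily deposits on beads in this much solvent.

We will multiply supernatant concentration by supernatant volume and divide by 200 µg, calibrating with matrix-matched standards. Values well beyond 10–20% will prompt review of assay blanks, solvent proportion, bead quantity and shearing before any buffer change is considered.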